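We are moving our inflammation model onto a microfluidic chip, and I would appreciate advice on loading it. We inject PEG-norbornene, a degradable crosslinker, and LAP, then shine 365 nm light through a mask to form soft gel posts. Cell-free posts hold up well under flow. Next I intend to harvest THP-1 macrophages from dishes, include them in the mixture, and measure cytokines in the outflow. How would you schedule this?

Load the chip with undifferentiated THP-1 monocytes. Pattern the posts, perfuse medium containing 200 nM PMA for 72 hours, and flush thoroughly with PMA-free medium before collecting samples.

Photopatterning exposes cells to the same radical chemistry as bulk casting. Harvested macrophages can survive that process poorly even when monocytes do well, so weak outflow signals might simply reflect dead cells.

This has not held uniformly across labs. Load a spare chip each way, compare live/dead images over a week, and stain for macrophage markers before committing your remaining devices.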